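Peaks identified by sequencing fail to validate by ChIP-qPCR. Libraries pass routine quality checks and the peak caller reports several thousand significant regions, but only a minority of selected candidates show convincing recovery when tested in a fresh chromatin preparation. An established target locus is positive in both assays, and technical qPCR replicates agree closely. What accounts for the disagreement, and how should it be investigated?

Most likely, many of the calls are weak or artefactual peaks, often specific to one preparation. Library checks and peak significance do not establish reproducibility, and tight qPCR replicates show only measurement precision. The established locus proves the IP works, but a strong site can survive a mediocre IP.

Investigate in this order:

1. Check for false calls. Inspect failed candidates against matched input of similar depth. Readily recovered chromatin can give a peak in both tracks that vanishes when qPCR is expressed as percent input, while an input dip can create false enrichment. Remove blacklisted and poorly mappable regions, and distrust peaks at highly expressed genes. Retain peaks reproducible across biological replicates, for example at an IDR of 0.05.

2. Check sensitivity. If validation tracks peak height, weaker sites may be real but near background. Compare percent input at the established locus between preparations, and use more chromatin if Cts exceed about 32.

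3. Check the assays. Use 80 to 150 bp amplicons over the summits, with 90 to 110% efficiency, and compare against two or three negative regions, including open but unbound chromatin.

4. Check preparation differences. Match cell state, treatment, fixation and shearing.

The quickest discriminator is qPCR on the original ChIP DNA, or its library, alongside input. Enrichment there points to variation between preparations, while its absence implicates the primers or calls.

Then test about a dozen candidates spanning the peak ranks in two independent preparations. Loss of signal with the same antibody after knockout or depletion is the best final test, since artefacts can reproducibly exceed input and IgG, especially at active promoters.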